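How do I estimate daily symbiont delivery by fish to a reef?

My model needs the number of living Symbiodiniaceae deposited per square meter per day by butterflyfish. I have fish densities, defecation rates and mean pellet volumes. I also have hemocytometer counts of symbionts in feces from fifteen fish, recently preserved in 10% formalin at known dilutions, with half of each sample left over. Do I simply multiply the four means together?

Multiply fish per square meter, pellets per fish per day, milliliters per pellet and live cells per milliliter. Your present counts probably overstate that last term, because dead symbionts can look normal.

You can estimate it from the leftovers. Despite the formalin, trypan blue reportedly stains only the Symbiodiniaceae that were dead before fixation, provided exposure is brief.

Homogenize for five seconds in a hood, filter through 120 µm and then 20 µm mesh, and add two volumes of 0.4% trypan blue to three of filtrate. After five minutes, make eight chamber counts, scoring golden-brown cells as live and blue cells as dead. Multiply the brown concentration by your fixative dilution and by 5/3. Average over fish, including zeros, and put that value in the model.

This approach is only lightly validated, so first confirm that similarly fixed and stored healthy cells, heat-killed cells and known mixtures score correctly. If they will not separate, model intact cells and say so. Even a successful stain cannot tell you whether the delivered cells would divide or colonize corals.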